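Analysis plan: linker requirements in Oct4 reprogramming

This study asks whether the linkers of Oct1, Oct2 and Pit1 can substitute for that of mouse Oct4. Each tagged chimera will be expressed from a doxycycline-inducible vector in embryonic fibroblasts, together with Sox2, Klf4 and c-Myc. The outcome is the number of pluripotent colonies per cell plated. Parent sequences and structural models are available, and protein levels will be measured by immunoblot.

Construct eligibility will be settled before any colonies are counted. In every parent, we will annotate the entire basic run at the homeodomain's start, regardless of the formal domain edge. Runs will be aligned end to end, with gaps placed inside shorter ones. An eligible insert begins after the last structurally equivalent POU-specific residue and ends directly before the donor's run. The complete Oct4 run must follow, unextended. Overall length may vary.

We will not define inserts by residue count, because a longer donor run would then contribute a charged residue beside a DNA-binding element. Such a construct alters two elements and could register as inactive although its linker supports some reprogramming.

Wherever plausible alignments assign a residue differently, we will build variants containing and lacking it. These will be assayed alongside wild type at matched protein levels. Relative efficiency will be the variant's colony frequency divided by the wild-type frequency. Only the reduction persisting across variants will be attributed to the linker.

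Support for this precaution comes from a single paralog pair, so we assume no effect size. The paired variants will show whether it matters for these donors.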